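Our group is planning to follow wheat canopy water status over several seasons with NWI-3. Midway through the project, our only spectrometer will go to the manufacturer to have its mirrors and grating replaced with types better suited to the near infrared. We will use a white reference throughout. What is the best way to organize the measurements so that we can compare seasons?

Arrange an overlap before the instrument leaves. Configurations differing in both those parts give offset NWI-3 in wheat, and you shouldn't expect the white reference to take care of it. The rebuild could look like a wetter or drier season.

One unit can't be read alongside its rebuilt self, so obtain the new configuration as a second unit that you will keep using. Read the same wet and dry plots simultaneously, giving each setup its own routine panel, height, field of view and processing. Calculate (R970 − R880)/(R970 + R880), and compare the paired differences with the seasonal change you want to detect. Good correlation is insufficient.

Pool if the differences are negligible. If they are systematic, try a mean adjustment, or a line if they depend on the index. Confirm it on unused plots, ideally another day, keep the residual error in your analysis, and recheck in later seasons.

If you can't arrange the overlap, or the differences are large and erratic, analyze the two periods separately and report changes across the rebuild as confounded.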